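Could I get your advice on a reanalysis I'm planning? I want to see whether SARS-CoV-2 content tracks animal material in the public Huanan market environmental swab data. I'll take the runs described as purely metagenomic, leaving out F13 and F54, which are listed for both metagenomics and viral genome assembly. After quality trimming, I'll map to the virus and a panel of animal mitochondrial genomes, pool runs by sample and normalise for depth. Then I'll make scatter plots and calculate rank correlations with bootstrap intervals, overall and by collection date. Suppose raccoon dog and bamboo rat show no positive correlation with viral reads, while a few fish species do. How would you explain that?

Could dropping F13 and F54 hide an association? They would need substantial raccoon dog or bamboo rat material, and even then two points have limited pull on ranks across this many swabs. Excluding possibly virus-enriched libraries also keeps the counts comparable, so I'd leave that alone.

Fish aren't plausible hosts, and sampling began in January 2020, after weeks of human transmission. Mitochondrial reads mark where animal material was left, regardless of infection. So the likeliest explanation is that infected people shed virus around stalls that happened to carry fish residue, with sampling location and date shaping the correlations. The pattern neither identifies a host nor excludes earlier infection of either mammal.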